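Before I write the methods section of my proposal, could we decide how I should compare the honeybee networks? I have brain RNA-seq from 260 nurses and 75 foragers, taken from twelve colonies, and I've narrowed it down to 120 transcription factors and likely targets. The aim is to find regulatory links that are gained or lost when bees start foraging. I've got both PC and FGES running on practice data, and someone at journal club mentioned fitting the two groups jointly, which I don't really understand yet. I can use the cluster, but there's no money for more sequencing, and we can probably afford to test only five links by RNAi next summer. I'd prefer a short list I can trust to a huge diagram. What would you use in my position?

I'd use FGES to nominate links, then test directly whether each differs between nurses and foragers. Simply comparing two diagrams would make many links look lost because 75 bees reveal less than 260.

1. Adjust variance-stabilized expression for colony and batch, preserving the group difference. Unless you sampled age-matched bees, acknowledge that age and role are confounded.
2. Run FGES on each group with a penalty discount of 2, checking 1 and 4, and forbid edges from other targets into transcription factors. Use 200 full-size bootstraps of whole colonies, or subsamples each containing nine or ten colonies.
3. Rank lost links by nurse minus forager frequency without equalizing group sizes, which would hide real nurse links. For gained links, reverse the subtraction and subsample nurses to match the foragers, which costs no forager power. Matching may not improve your top five, so try gains both ways on simulated colonies.
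4. Keep high-ranking links appearing in at least 60% of runs in either group, with PC as a cross-check.
5. Using all 335 bees, regress each target on its candidate regulators, role and their interactions, with colony as a random effect. Estimate false discoveries by repeating the pipeline with roles shuffled within colonies.
6. Choose five links with large differences, consistency across colonies and well-expressed regulators suitable for knockdown.

Joint fitting estimates both networks together, favouring shared edges unless the data disagree. The fused joint graphical lasso, in the R package JGL, is a good fallback if the forager network is unstable, although its links are undirected.

For RNAi, budget for knockdowns in both roles, since your claim is that the target responds differently between them.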